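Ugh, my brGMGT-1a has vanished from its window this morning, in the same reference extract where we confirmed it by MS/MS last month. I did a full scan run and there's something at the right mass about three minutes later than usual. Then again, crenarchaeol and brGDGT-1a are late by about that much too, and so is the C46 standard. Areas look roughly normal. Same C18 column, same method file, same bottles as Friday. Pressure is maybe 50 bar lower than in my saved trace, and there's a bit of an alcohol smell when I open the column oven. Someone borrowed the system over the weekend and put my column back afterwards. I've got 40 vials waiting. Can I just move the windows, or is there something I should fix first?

Fix it first, because you almost certainly have a leak, probably at the column inlet fitting that was remade over the weekend. Less flow through the column explains the lower pressure and late peaks, and the escaping solvent explains the smell. Your brGMGT-1a has very likely just moved with everything else.

Stop the flow and let the oven cool and air out. Check the column's flow direction, then remake both connections with the tubing pushed fully home before tightening. Replace any damaged ferrule, or one set for the borrower's column, since extra force won't seal it. Run at normal flow and hold a lint-free tissue against each joint, as a warm oven can evaporate a leak before it drips.

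Once the pressure matches your saved trace, equilibrate for ten column volumes and inject the reference twice. If retention is back within your usual tolerance, with normal areas and peak shapes, start the 40 vials on the original windows and repeat the reference every ten or so.

If the joints are dry but pressure stays low, check the preheater connections and purge valve, purge both channels, and measure the flow by timed collection at the outlet. Keep the vials capped and cool meanwhile. They can wait, whereas a worsening leak would push peaks out of any new windows.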